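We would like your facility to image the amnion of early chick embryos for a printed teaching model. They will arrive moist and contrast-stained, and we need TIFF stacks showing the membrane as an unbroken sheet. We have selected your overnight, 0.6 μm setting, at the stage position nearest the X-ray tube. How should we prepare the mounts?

That setting combines a small gap with a long exposure, giving a fragile sample plenty of time to absorb warmth from the equipment. Thin, unsupported structures tend to move first, and our software cannot correct a change of shape.

The amnion is just such a structure. Membranes can fade or collapse in these scans, with radiant heat the probable cause, so your model could acquire false holes and folds.

Please set each embryo in just-melted cocoa butter inside a plastic straw roughly 4 mm across. Although it crystallises, it gives a uniform backdrop for thresholding. Then wind a few layers of reflective Mylar snugly over the embryo's position to reflect the heat, taping above and below the imaging region. We will check rotation clearance, allow equilibration and compare repeat projections at a fixed angle, adding film or distance if anything is still moving.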